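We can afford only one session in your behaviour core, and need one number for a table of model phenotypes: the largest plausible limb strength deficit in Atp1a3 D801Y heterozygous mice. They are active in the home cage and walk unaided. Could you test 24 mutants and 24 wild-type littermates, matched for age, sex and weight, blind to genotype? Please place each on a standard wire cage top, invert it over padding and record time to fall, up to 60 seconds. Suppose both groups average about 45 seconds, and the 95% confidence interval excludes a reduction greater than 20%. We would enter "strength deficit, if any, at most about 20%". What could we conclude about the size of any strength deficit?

The comparison is well protected against the usual biases. Littermates, matching and blinding deal with background, body weight and scoring, and the supposed confidence interval deals with sampling error. That interval, however, describes hanging time capped at 60 seconds, whereas the proposed entry describes strength. The entry holds only if a given loss of strength produces at least as large a proportional loss of recorded time.

Inverted hanging detects weakness well when animals are weak enough that supporting their weight approaches their limit. These mutants are active and walk unaided, which argues against profound weakness but leaves their reserve unknown. A healthy mouse can grip with considerably more force than its weight requires, and cage bars let it hook its limbs and shift the load. For illustration, a mouse able to hold twice its weight could lose 30% of its strength and still hold 1.4 times its weight. It would probably tire sooner, but a decline from 180 seconds to 80 would be recorded as 60 in both cases.

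One might answer that a mean of 45 seconds is below the ceiling. Yet that mean could arise from fifteen mice lasting the full minute and nine dropping at 20 seconds. Those early falls could reflect exploration, slips or letting go, none of which need depend on maximum force. Even if few mice reached the cap, time would still mix strength with endurance, coordination and motivation, and a mutation in a neuronal sodium pump could affect any of these. Hanging time might prove sensitive to force in these animals, but nothing in the plan establishes that relationship. More mice or a longer cutoff would not supply it.

The supposed result would thus support "no reduction greater than about 20% in mean hanging time, capped at 60 seconds". It would argue against weakness severe enough to prevent the mice supporting themselves, but would place no percentage limit on a strength deficit, which could exceed 20%.

Since there is one session and the table needs a strength figure, I recommend spending it on force-meter grip testing of the same 48 mice, still blind to genotype. Enter the upper 95% confidence limit on the percentage reduction, labelled as a deficit in peak grip force.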